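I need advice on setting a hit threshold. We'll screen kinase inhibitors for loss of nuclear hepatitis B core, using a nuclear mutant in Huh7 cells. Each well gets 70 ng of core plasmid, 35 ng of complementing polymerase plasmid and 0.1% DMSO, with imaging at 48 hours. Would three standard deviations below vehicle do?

Any threshold depends on your assay window, and yours is set with an accessory protein in abundance. Such surpluses often squeeze conditions together. Bacterial sensors overloaded with their activator, for example, glow without inducer and lose much of their range.

Extra polymerase happens to push core's distribution towards the cytoplasm. Your vehicle wells may thus already resemble partial hits, leaving real inhibitors short of the cutoff.

First reduce polymerase to under a fifth of the core plasmid's mass. With 70 ng of core, pilot 0, 2.5, 5 and 10 ng, balanced with empty vector, and favour lower doses if nuclear signal improves. Wild type isn't automatically your cytoplasmic floor, so measure it with matching dose, timing and antibody, and blot for similar expression. Then calculate the threshold from the new controls.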